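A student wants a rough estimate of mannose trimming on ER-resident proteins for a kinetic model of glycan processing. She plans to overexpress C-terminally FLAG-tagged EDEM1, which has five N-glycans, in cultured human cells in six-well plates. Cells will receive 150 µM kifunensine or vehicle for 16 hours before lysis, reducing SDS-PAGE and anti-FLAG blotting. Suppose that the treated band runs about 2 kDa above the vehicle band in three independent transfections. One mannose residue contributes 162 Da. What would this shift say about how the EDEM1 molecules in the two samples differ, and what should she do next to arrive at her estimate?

The arithmetic is inviting: 2 kDa divided by 162 Da is about twelve mannoses per molecule, or two to three per glycan. Since kifunensine inhibits class I mannosidases, this would put treated glycans near Man9 and vehicle glycans near Man6 or Man7, which is chemically reasonable. Three transfections make a lane artifact unlikely, but any systematic difference between the molecules would reproduce just as well.

The strongest rival is a difference in the polypeptide. Kifunensine also slows glycoprotein degradation, so sixteen hours of treatment could change which form of overexpressed EDEM1 accumulates. Its signal sequence is inefficiently cleaved, and retention would add a few kilodaltons. A C-terminal FLAG tag detects both forms. The tag does argue against C-terminal clipping, and reduction removes disulfide isomers, but neither addresses the N-terminus.

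Glycan number is the other contender, because one whole high-mannose chain weighs nearly 2 kDa. Kifunensine does not act on glycan transfer, so this would require selective survival of a more fully occupied form. That should tend to redistribute intensity between discrete bands rather than displace the whole population, making it less persuasive than trimming, the drug's direct target.

Removing the glycans would expose a polypeptide difference, but convergence would not validate the arithmetic. Glycans alter SDS binding and drag, so apparent kilodaltons against protein markers are not carbohydrate mass. That limits precision, though tolerably for a rough model input. The result also describes an accumulated pool of one overexpressed protein, itself a mannosidase, and is not a rate.

The shift probably reflects retained mannose, but a different polypeptide form remains a risk. She should run both lysates side by side with and without PNGase F. If the deglycosylated bands coincide, she can adopt roughly two to three mannoses removed per glycan, stated as an apparent value for EDEM1 assuming five occupied sites. Any gap that persists must not be counted as mannose.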